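Because one patch of protein can serve several partners, a mutation aimed at one interaction often overstates its importance. The gene regulator YAP provides an example. Its S94A mutation is used to disconnect the partner TEAD, but also weakens association with SRF. In mammary cells, the mutant loses responses that removing TEAD actually strengthens. The lesson generalises wherever a readout depends on more than one user of the altered patch.

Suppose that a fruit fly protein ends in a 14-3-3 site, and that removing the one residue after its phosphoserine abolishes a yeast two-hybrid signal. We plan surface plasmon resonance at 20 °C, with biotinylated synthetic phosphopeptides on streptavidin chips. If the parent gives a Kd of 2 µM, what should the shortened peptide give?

Here too, one altered patch may have two users, whose losses would add up to an exaggerated verdict on either. The intended target, like TEAD, is 14-3-3, and the bystander, like SRF, is a kinase in the yeast. The chip needs no kinase, so predicting a flat trace risks overlooking real binding.

In a channel tail, the equivalent deletion impairs phosphorylation and looks null in cells. Its phosphopeptide nevertheless binds only about 3- to 23-fold more weakly, and better than a functional relative. For the fly protein, this is just a starting guess, giving about 6 to 50 µM. Inject up to 100 µM 14-3-3, with unphosphorylated peptide as the reference. Check phosphorylation in the yeast separately, using phosphate-affinity gels.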